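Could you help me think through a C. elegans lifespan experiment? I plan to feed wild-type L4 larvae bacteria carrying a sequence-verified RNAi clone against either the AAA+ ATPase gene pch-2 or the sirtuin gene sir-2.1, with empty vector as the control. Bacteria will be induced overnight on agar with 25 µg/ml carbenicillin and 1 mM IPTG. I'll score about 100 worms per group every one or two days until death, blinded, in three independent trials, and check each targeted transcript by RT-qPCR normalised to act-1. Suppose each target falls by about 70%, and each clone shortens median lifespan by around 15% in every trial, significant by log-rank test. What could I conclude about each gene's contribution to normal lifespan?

If this experiment gave a wrong answer despite good controls, the likeliest blind spot would be attribution. Measuring each clone's own target shows that the target fell, but not that nothing else did. If the pch-2 clone also lowered sir-2.1, or the reverse, one gene could account for both results.

Direct cross-silencing requires shared sequence, typically perfect matches of roughly 20 nucleotides or more, or long stretches of high identity. An AAA+ ATPase and a sirtuin belong to unrelated families, so such matches are improbable, and the second transcript would have to fall substantially to reproduce the whole phenotype. Searching the verified inserts against the transcriptome would cheaply check this and other off-targets, and the existing cDNA could be run with both primer pairs. If losing one gene lowered the other through normal regulation, that would be a downstream mechanism, and the original attribution would still hold.

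The other step the controls cannot see is the cause of death. Because pch-2 functions in meiosis, reproductive problems such as internal hatching could masquerade as shortened lifespan. These would need to affect a sizeable share of worms to move the median by 15%, roughly two to three days. Starting at L4 spares most development, and bagged or ruptured animals are visible and routinely censored, so this is unlikely to explain the result.

The reasonable conclusion is that each gene is needed for a full normal lifespan under these conditions, with a roughly 70% transcript reduction from L4 onward costing about 15% of median survival. Partial knockdown, with poor RNAi in neurons, need not match a null mutant. The similar effects do not establish a shared pathway, and shorter life alone does not show that ageing accelerated or that extra expression would extend life.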